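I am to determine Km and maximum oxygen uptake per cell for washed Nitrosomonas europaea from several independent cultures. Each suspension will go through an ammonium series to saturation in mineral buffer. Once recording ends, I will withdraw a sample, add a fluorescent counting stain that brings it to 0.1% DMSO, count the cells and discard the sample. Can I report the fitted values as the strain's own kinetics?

That concentration catches my eye. When it is present during a short respiration assay on these cells, DMSO lowers apparent Km and Vmax by about a third, and the quality of the fit gives no warning. The outcome varies between labs, so if my cells were respiring in it during the recording, I would check with full curves in its presence and absence.

Here, though, the order of steps settles things. The rates will already be recorded when the stain goes in, and the stained sample never returns to the chamber. Whatever DMSO does to respiration, it cannot alter an earlier measurement. These are solvent-free curves, and there is no solvent comparison to make.

I'll take the oxygen slope at each ammonium concentration, convert it to uptake per cell using the counts, and fit the Michaelis–Menten equation for each culture. Then I'll summarize Km and Vmax across cultures with confidence intervals, state the pH and temperature, and report them as the strain's own kinetics under those conditions.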